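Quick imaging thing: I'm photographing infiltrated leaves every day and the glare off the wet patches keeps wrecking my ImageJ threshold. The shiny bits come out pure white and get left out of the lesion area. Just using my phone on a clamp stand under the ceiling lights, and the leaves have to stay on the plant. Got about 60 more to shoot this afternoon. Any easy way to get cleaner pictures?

Block the ceiling light and light the leaf from the side. The white patches are reflections of the overhead lights, so hold a large piece of dark card above the phone and aim a desk lamp at the leaf from about 30 to 45 degrees above its surface. Move the lamp until the shine disappears on screen. Baking paper in front of an LED lamp softens what remains, and white card opposite fills in shadows.

If there is liquid on the surface, blot it gently with a tissue, without pressing on soft lesions. Hold the leaf flat against matte card with a loose hair clip, since curved areas catch the light. Blue card is easy to separate from both green and brown tissue, and you can tape a ruler and a grey or white reference to it.

Turn off flash and HDR, lock focus and exposure, and lower the exposure until nothing on the leaf is pure white. Fix white balance too if your app allows it. Run two or three test shots through ImageJ before doing all 60, then tape the lamp and stand in position.

If the tissue itself is still too glossy, crossed polarisers are the best fix. Put linear polarising film over the lamp, after any diffuser, and another piece over the phone lens, then rotate one until the glare vanishes. Polarised sunglasses will do for the lens piece. The room lights need to be off or blocked for this.

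For pictures you already have, the white pixels hold no recoverable detail, but Process > Binary > Fill Holes will restore glare spots enclosed by a lesion. Trace by hand where glare crosses the edge. Since you are changing lighting partway through a time course, shoot about five leaves both ways today and check that the areas agree. You will probably need a new threshold, which you should then keep fixed.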